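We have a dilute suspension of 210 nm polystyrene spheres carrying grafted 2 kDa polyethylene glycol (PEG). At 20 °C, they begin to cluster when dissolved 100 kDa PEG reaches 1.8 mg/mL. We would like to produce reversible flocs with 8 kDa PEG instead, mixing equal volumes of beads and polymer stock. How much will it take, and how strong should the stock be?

Plan for onset near 70–90 mg/mL, which is 40–50 times your long-chain value, and prepare a 300 mg/mL stock.

To see why, start with how flocs form. Coils excluded from the gap between two spheres push them together osmotically. For hard spheres of radius R, the contact attraction in units of kT is about 2πRnδ², where n is the chain number density and δ is roughly the coil radius.

At mass concentration c and molecular weight M, n is proportional to c/M, while δ grows roughly as M^0.59. Holding the attraction constant makes onset proportional to M^−0.18, a rise of only about 1.5-fold. Scaling by overlap concentration, proportional to M^−0.76, gives about sevenfold. Tubes built around these predictions, roughly 3 and 13 mg/mL, would probably all stay dispersed.

The derivation assumes a hard surface. Small coils may penetrate the grafted layer, whose soft repulsion may also mask their short-ranged attraction. That explanation is untested. Dilute formulas also fail beyond overlap, about 50 mg/mL for 8 kDa PEG. An empirical factor must therefore replace the calculated one.

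1. Calculate 1.8 × 40–50 = 72–90 mg/mL. Mass ratios already equal monomer ratios, so make no further molecular-weight conversion.
2. Dilute the stock so that equal-volume mixing gives 0, 40, 60, 80, 100, 125 and 150 mg/mL. Use your working bead concentration, since it affects onset.
3. Stay near 20 °C, because heating can change how PEG interacts with the beads.
4. Look for rapid bulk separation and sediment, rather than the slowly developing strings and branches that long chains produce.
5. Refine around the first positive tube, or extend upward if none separates.
6. Dilute below onset and check for redispersion, as expected for depletion.

The factor rests on thin evidence from one particle type. It sets a trial range and is not a scaling law, so let your tubes decide the final dose.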